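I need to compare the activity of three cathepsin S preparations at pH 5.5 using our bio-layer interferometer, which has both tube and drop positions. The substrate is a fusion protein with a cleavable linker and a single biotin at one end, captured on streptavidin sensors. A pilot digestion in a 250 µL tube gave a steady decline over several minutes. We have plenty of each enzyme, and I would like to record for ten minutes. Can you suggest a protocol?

Your plan to work in tubes is sound. The vessel becomes a concern when a His tag holds the substrate on Ni-NTA in mild acid. That attachment weakens, and intact protein escapes into a tube and imitates cleavage, so the final wash and digestion belong in 4 µL drops. Your substrate is held by biotin and streptavidin, which stay tightly bound at pH 5.5. Tubes also suit a ten-minute recording, during which a drop would suffer from evaporation.

Use the same reaction buffer throughout, with constant temperature and shaking.

1. Hydrate the sensors, then record a 30-second baseline in a 250 µL tube.
2. Load the biotinylated substrate, reaching the same signal on every sensor.
3. Wash in a tube for 60 seconds to remove unbound protein.
4. Record 30 seconds in a fresh tube of buffer to establish the starting level.
5. Move to a tube containing 250 µL of diluted enzyme and record for ten minutes.
6. Skip any brief transfer disturbance and fit the early linear portion. Calculate the rate as −Δsignal/Δtime in nm/s, and subtract the rate from a loaded sensor in buffer alone.

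Include fully inhibited enzyme as a routine control. Also expose a sensor without substrate to active enzyme, to check that the protease neither sticks to the surface nor digests the capture layer. Leave out carrier proteins that it could cut.

Run a dilution series of each preparation in replicate, using a fresh sensor each time. Within the range where rate is proportional to concentration, divide the rate by the enzyme concentration and compare those values. Some signal will remain after digestion because the biotinylated fragment stays attached. The results give relative activities, while Km and kcat would require another assay because the substrate concentration on the surface is poorly defined.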